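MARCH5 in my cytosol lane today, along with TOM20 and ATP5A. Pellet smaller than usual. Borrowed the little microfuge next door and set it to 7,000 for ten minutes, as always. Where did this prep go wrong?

Most likely the borrowed microfuge was reading rpm, and your usual setting is 7,000 × g. In a small rotor, 7,000 rpm gives only about 3,000 to 4,000 × g. That leaves mitochondria in the supernatant, explaining both the small pellet and the outer and inner membrane proteins in your cytosol lane.

Check the display next door, then work from what you find:

- If it was in rpm, switch to rcf or convert using the rotor radius. For 7,000 × g, you need about 10,200 rpm at 6 cm or 9,400 rpm at 7 cm.
- If the force was right, you may have drawn off part of a loose pellet. Remove the supernatant promptly and leave the last 50 µl behind.
- If a proper respin doesn't clear the markers, the mitochondria may have fragmented. Homogenize more gently, keep the spin at 4 °C, and clear the cytosol at 100,000 × g for 30 to 60 minutes.

If you still have the supernatant, respin it at a true 7,000 to 10,000 × g for ten minutes in the cold. A new pellet containing all three proteins confirms carryover and should be usable for a qualitative blot. Some MARCH5 may stay in the supernatant even after the markers clear, since it can detach from mitochondria during fractionation. Repeat the prep for anything quantitative or functional, and don't count today's cytosolic MARCH5 as relocalization.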